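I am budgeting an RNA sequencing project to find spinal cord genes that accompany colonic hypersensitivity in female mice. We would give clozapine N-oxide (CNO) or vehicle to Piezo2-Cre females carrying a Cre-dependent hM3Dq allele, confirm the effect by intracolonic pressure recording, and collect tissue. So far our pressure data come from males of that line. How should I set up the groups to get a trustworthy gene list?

Your gene list depends on changing the mice. Male-tolerated CNO doses kill females of this line. Much smaller or intrathecal doses still cause dyspnea, so you could end up sequencing respiratory distress.

Use Piezo2-Cre animals with no hM3Dq allele. Put about 5 µL of retrograde hSyn-DIO-hM3Dq-mCherry AAV in 20 µL of saline, and inject four colonic muscle sites across 1 cm, about 3 cm from the anus. After two months, record baselines, give vehicle or 2 mg/kg CNO intraperitoneally, and monitor respiration. Rerecord within one to two hours, piloting the timing. Require mCherry in T13–L2 and L6 ganglia, with L4 unlabeled.

Budget for males as positive controls, and test the sex-by-treatment interaction before paying for libraries. Females may show no hypersensitivity despite good expression, although the supporting data are too few to rule out a small effect. If that happens, do not raise CNO on that basis. Any differentially expressed genes would then describe a response to afferent activation, and you could not call them hypersensitivity genes.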